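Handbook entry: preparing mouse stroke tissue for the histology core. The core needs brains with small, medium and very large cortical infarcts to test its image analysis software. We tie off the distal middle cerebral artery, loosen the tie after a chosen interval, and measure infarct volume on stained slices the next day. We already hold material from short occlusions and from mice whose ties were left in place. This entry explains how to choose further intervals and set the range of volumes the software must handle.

1. Leave the upper limit open, because permanent occlusion may not give the largest lesion. In spontaneously hypertensive rats, expect release at 2 to 4 hours to match the permanent volume at 24 hours, but release at 6 hours to give about 1.5 times as much.

2. Pilot late releases even after volumes level off. A plateau shows that reflow has stopped rescuing tissue, but harm from reflow can begin hours afterward. The rat evidence is thin and laboratories disagree, so measure whether and when this happens in our mice.

3. Run permanent and sham mice alongside, with matched anesthesia and feeding, to separate reflow from surgical effects. Watch each released artery refill.

4. Collect every brain 24 hours after occlusion onset so that lesions are equally old.

5. Sum (contralateral hemisphere area − surviving ipsilateral area) × slice thickness, which reduces inflation by edema. Record swelling separately as the contralateral to ipsilateral ratio.

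6. Set the software's range to cover the largest lesions from any group. Capping it at the permanent volume could reject valid specimens.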